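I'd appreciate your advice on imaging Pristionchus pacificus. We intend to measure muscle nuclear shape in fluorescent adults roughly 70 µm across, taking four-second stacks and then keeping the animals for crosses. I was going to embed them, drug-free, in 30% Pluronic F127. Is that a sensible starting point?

What stands out is that these are unanesthetized adults. In C. elegans, adults crawl through that gel at roughly 100 µm per five seconds, distorting stacks. Spacers of 40 µm leave about 25 µm, whereas 30 µm spacers leave 1–2 µm at mid-body and tail, with the nose still moving.

For Pristionchus, that gap is worth trying. Press the coverslip onto 30 µm beads in cold F127, let it set, and keep sessions brief. Labs see different results, so compare short compressed and uncompressed recordings. Adopt the mount if animals recover and movement per stack stays below your finest detail.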